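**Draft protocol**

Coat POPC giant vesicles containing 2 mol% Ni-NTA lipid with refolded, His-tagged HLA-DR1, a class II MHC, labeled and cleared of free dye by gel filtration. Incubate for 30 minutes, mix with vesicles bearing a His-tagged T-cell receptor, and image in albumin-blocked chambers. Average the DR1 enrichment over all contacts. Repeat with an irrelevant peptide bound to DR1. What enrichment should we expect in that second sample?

**Comments**

Free dye staining the membranes is an obvious worry, but gel filtration deals with it. The less secure point is that removing a known interaction is expected to leave none, while the protein still meets itself across a narrow gap. Tethering can make faint self-attraction consequential, probably by crowding molecules together in a common orientation.

If DR1 behaves that way, the irrelevant sample will show enrichment beyond overlap. You might mistake this for receptor cross-reactivity, and also overstate binding in the cognate sample.

Refolded, dye-labeled class I peptide-MHC can join Ni-NTA vesicles and build up at their contacts without any receptor. Many other anchored proteins don't, and the effect can't be assumed for class II. The expected value is therefore unknown until you measure it, so add these steps.

1. Image each DR1 complex alone at the working loading, starting from 1.25–2.5 pmol per roughly 1.6 µg lipid in 200 µl.
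2. Run CD2 alone as a negative control, and CD2 vesicles with CD58 vesicles as a positive one.
3. Divide background-subtracted contact intensity by the sum of both free membranes, over at least three preparations. An inert coat should give about 1, and a self-binding one more, with a lipid dye remaining near 1.
4. Mark the receptor vesicles with a separate color, and attribute to the receptor only enrichment at DR1–receptor contacts.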